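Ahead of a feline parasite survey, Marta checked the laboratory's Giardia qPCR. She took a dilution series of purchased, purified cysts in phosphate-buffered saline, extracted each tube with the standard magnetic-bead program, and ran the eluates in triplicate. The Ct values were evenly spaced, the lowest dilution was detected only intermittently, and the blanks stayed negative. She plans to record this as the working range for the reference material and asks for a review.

Marta can go ahead. Direct bead extraction causes trouble when the input is cat feces, whose inhibitors can follow the DNA into nearly every eluate. That is when washing with 2:1 chloroform:methanol before lysis is worth trying. Her tubes held purified cysts in saline, so there was no fecal material to remove, and a wash would only add handling. Intermittent detection at the bottom of a series is expected when copies are scarce. She should plot Ct against log input and record the reliably detected, linear range for this reference material.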